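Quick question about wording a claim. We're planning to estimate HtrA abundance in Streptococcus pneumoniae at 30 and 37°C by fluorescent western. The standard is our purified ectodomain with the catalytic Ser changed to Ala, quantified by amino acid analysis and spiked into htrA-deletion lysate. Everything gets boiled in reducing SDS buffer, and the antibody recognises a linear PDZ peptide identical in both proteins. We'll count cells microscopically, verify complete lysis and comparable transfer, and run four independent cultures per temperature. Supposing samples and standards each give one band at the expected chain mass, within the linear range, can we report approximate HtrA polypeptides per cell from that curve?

The serine substitution keeps the standard from digesting itself. Does it also change detection? The antibody reads an identical linear peptide in the PDZ domain, away from the substitution, and boiling in reducing SDS largely erases differences in folding and oligomerisation. Each chain should present one equivalent epitope.

The native enzyme remains active, so could it cleave itself, or be cleaved, during lysis? That would be a concern if fragments or smearing appeared. A single band at the expected mass gives no sign of it. Destruction without any detectable intermediate is conceivable, but nothing here suggests it strongly enough to justify another experiment.

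Removing the membrane anchor makes the standard soluble, but also makes it lighter and could change its transfer. Comparable transfer is already being verified. The mass difference drops out when the amino acid analysis is expressed as moles of ectodomain, since one mole of either protein carries one mole of epitope. Complete lysis and boiling in SDS should bring the anchored form into solution.

What does the lysate do besides carry the protein? It can compete for membrane binding and contribute background, but spiking into deletion lysate exposes the standard to the same effects. Working within the linear range deals with saturation.

The denominator could be troublesome because pneumococci grow as pairs and chains, making colony counts underestimate cell numbers. Counting cells microscopically avoids that problem. Four independent cultures at each temperature then provide a reasonable estimate of biological variation.

Finally, does the wording outrun the measurement? A denaturing blot counts chains, and polypeptides per cell claims nothing about assembled oligomers or active enzyme. It is naturally a population average for the cells harvested.

Yes, you can report it as planned. Suitable wording would be: "Cells contained approximately N HtrA polypeptides per cell (mean ± SD, four independent cultures), estimated by quantitative immunoblotting against a purified ectodomain standard."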